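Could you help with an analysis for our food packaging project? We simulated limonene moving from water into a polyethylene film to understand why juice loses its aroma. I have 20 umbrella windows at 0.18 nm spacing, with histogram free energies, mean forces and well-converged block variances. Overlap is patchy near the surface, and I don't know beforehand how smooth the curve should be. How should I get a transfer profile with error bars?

A rushed fit could show surface traps that do not exist. If a Gaussian process treats your block variances as its only noise, it may explain every model imperfection by shortening its length scale. Even excellent sampling estimates leave those imperfections out.

1. Construct the value and derivative covariance K from w² exp[−(x−x′)²/(2ℓ²)].
2. Most importantly, leave both noise terms free in C = K + blockdiag(σf²I, σd²I), one for histogram values and one for forces. Give all four log parameters wide normal priors.
3. Eliminate offsets with P = C⁻¹ − C⁻¹H(HᵀC⁻¹H)⁻¹HᵀC⁻¹, where H assigns values to windows and has zero rows for forces.
4. For your observations y, run four No-U-Turn chains on ½Σᵢ[ln Pᵢᵢ − (Py)ᵢ²/Pᵢᵢ] plus the log priors. Expect this to take minutes, and require R̂ under 1.01 and effective sample sizes over 200.
5. Report the mean profile, adding the covariance between draws to the average conditional covariance.

Distrust any ℓ far below your spacing. The evidence for this procedure is thin and does not cover polymer films, so verify it against weighted histograms where overlap is good, and check that truncating trajectories increases the uncertainty.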